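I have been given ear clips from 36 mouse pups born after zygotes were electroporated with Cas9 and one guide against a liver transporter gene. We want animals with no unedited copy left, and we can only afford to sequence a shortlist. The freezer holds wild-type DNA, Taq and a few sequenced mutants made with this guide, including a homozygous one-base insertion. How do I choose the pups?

I can amplify 400–500 bp around the cut, then reamplify with a 20-base protospacer primer ending on the PAM's first base. Ideally only wild type gives a band. But at 1.5 mM MgCl₂, Taq can extend on small indels too, so I could discard real knockouts.

Calibration on the known mutants therefore matters most. I'll run an annealing gradient in ordinary mix, which can suffice at 16–30 cycles. Labs disagree about whether heat is enough, so I'll also check 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Each 25 µl gets magnesium-free buffer, 200 µM dNTPs, 0.5 U Taq and 1 ng product, with 40–45 cycles annealing near or above Tm. The dNTPs must stay fixed because they bind magnesium.

I'll work just above where wild type vanishes, probably at 0.8–1.0 mM, provided it amplifies in three repeats and mutants stay blank. Dilutions will show whether I detect about 1% wild type, which matters for mosaics. Pups with an outer product but no selective band go for sequencing, since in-frame indels may preserve function.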